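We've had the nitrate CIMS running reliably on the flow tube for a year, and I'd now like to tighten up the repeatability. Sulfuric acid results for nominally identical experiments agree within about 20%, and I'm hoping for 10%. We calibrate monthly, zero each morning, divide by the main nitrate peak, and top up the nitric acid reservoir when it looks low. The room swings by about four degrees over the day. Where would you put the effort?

I'd put the effort into temperature, since four degrees can shift humidity, sulfuric acid production and nitric acid vapour pressure. Insulate the inlet and hold the flow tube, humidifier and reservoir within about half a degree. Plotting existing results against room temperature will show how much you stand to gain.

Before buying anything, though, reprocess using the sum of the nitrate monomer, dimer and trimer (m/z 62, 125 and 188), including the bisulfate cluster at 160 with 97. That removes much of the variation from shifting clustering. Also top up the reservoir to a fixed mark on a schedule.

Then run one reference condition at the start and end of each day, with a zero before each. If it still varies by over 10%, check flows and any lamp's output.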